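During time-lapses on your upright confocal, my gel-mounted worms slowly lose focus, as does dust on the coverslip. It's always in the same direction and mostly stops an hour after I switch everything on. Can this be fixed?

Yes, this is almost certainly thermal drift as the microscope warms up. The dust drifts too, so the worms aren't responsible.

Switch everything on, including any stage heating, 60 to 90 minutes before imaging, and mount your worms toward the end of that wait. Give the slide ten minutes on the stage and shield it from air vents. If you must start sooner, use focus lock or software autofocus if available, or add a few micrometers to each end of the stack and register afterward.

To check, film a dry slide for 20 minutes after warm-up. If it holds but your mounts still creep, seal their edges with VALAP to stop the gel drying. If it also drifts, we should check the room temperature and focus drive.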